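Can a measurement change while the thing it is meant to measure stays the same?

Microscopists judge whether two proteins lie together by correlating their images. At very high resolution, a rare protein gives so few photons that chance dominates its pattern. This probably lowers the correlation, so a change in amount can resemble a change in location.

Cell biologists compare lung cell lines by timing nanoparticles across them. The lines cover themselves with different depths of liquid, and a deeper layer possibly delays arrival even if the cells transport equally well. In each case, something that accompanies the comparison may enter the result.

**Exercise**

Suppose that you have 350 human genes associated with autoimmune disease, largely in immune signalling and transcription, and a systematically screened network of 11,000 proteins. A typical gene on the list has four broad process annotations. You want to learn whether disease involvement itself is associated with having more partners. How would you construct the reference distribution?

**Solution**

Selecting on disease also selects on other traits, and any that raise the score will be counted as a disease effect. Partner count corresponds to correlation or crossing time, and functional makeup to protein amount or liquid depth. Multifunctional genes have more partners, so uniform controls will probably overstate what is special about autoimmunity.

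Disease genes inherit the network positions of their functions. Systematic screening preserves these, and degree matching cannot separate them from disease. Unlike liquid depth, function isn't one number to equalise, so match the whole set. Remove autoimmune and related disease genes from the annotated pool, and draw 350. For each of several dozen broad terms, square the difference between disease and control counts, then add these up. Since genes carry multiple terms, swap one at a time, accepting only decreases, until the total plateaus. Restart to obtain 1,000 sets, and compare degree quartiles against them and against unmatched sets.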